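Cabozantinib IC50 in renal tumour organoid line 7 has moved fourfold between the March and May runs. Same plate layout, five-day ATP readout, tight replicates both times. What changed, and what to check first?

My first suspect is the cabozantinib stock or dilution, since it precipitates readily in medium and tight replicates won't reveal a shared dosing error. Test fresh and existing stocks side by side, with matched DMSO.

- If the stocks agree, compare raw vehicle ATP, seeding density and organoid size between runs. Growth rate shifts IC50, so add a day-zero plate and calculate GR50.
- Check for new matrix or medium lots, especially anything containing serum, albumin or HGF, which alter free drug or MET signalling.
- If those match, compare current cultures with a March vial, and check genotype and mycoplasma for drift, normal overgrowth or contamination.

Before repeating anything, overlay the curves. If either lacks a lower plateau, the shift may be a fitting artefact, and area under the curve is safer.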